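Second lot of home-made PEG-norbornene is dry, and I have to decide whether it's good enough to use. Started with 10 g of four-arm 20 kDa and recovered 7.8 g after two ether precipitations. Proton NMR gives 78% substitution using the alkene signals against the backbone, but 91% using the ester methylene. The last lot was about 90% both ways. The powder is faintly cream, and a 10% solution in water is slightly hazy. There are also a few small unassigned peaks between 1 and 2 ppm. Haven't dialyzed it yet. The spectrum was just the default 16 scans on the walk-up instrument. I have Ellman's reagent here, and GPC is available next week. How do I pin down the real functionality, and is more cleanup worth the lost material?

It's probably usable, but I'd clean it up first. If you used DCC, the haze and extra peaks suggest dicyclohexylurea, although norbornene itself also has signals between 1 and 2 ppm. Dissolve at about 5% in water, chill, centrifuge and filter at 0.22 µm, since dialysis won't remove solids. Dialyze cold for two days with a 3.5 kDa membrane, then freeze-dry. Losing perhaps 10 to 20% is worthwhile.

The 78% may be low because alkene protons relax slowly and default delays undercount them. Rerun the cleaned material with 64 scans and a 20 to 30 second delay, alongside the old lot. Correct the baseline and include both endo and exo signals. The backbone's tail can also inflate the ester integral.

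If the gap persists, photoreact a dilute, weighed sample with LAP and twofold excess monothiol, then measure the remaining thiol with Ellman's. Run triplicates, the old lot and an irradiated polymer-free control. Expect about 0.18 mmol/g consumed at 91%, versus 0.155 at 78%.

I'd accept 85% or above if a test gel matches the old lot's modulus and swelling. Nearer 78%, adjust the thiol and expect softer gels, or recouple. GPC won't give functionality, so only wait for it if the haze persists or the gel misbehaves.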